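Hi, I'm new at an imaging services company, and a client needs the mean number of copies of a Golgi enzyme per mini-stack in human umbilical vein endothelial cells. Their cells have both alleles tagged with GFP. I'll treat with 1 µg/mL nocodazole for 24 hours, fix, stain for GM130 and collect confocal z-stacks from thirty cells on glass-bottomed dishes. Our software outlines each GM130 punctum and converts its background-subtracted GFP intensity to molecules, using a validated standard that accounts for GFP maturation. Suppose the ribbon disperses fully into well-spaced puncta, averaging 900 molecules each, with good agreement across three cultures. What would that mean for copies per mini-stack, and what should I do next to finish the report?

The intensity calibration looks sound. Both alleles are tagged, maturation is accounted for, and z-stacks capture the whole object. A GM130 outline could clip enzyme in later cisternae, but the offset is small compared with confocal blur, so I doubt that dominates. A day in nocodazole could alter enzyme abundance or its distribution, which means the number describes treated cells, as the method already makes plain.

What I have accepted without evidence is the denominator. The software counts puncta, and the client wants mini-stacks. If 900 turned out to be wrong despite clean images, the simplest reason would be that one punctum holds more than one stack. Removing microtubules disperses the ribbon, but it need not break every lateral connection, and stacks that reform beside the same ER exit site could sit together, though labs report mixed results on such pairing. Two stacks, each roughly half a micron across, could easily be outlined as a single confocal object, especially if one lies above the other.

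Would I notice? Wide spacing shows that puncta are separate from each other, but says nothing about their interiors. Agreement between cultures would reproduce any consistent grouping. An intensity histogram might reveal a mixture of singles and pairs, but variable stack size would smear the peaks, and mostly paired stacks would give one convincing peak. If pairs were the rule, the answer would be 450. I cannot establish that here, but a possible twofold error in the requested quantity justifies looking at the structure directly.

I will treat 900 as copies per GM130 punctum in nocodazole-treated cells, and am fairly confident of that. It risks overestimating copies per mini-stack, by an amount I cannot yet tell. Before finishing the report, I will obtain correlative volume electron microscopy of representative puncta from identically treated cells, count the stacks in each, and divide 900 by the mean count.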